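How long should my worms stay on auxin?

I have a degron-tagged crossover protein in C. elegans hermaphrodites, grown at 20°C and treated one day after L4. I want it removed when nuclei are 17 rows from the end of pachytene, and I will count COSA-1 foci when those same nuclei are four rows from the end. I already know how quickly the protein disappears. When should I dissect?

Most people would allow 13 hours, at one row per hour, but nuclei slow as they advance. They cover roughly 1.2 rows per hour leaving the transition zone, 0.79 from 20 rows before pachytene ends, and 0.57 over the last 12. Divide each stretch by its own rate: 5/0.79 + 8/0.57 gives about 20 hours. Add your depletion lag. Dissecting earlier scores nuclei that passed row 17 with protein still present. These rates rest on small samples, so ideally check yours by photoconverting a band of Dendra2-H2B nuclei and measuring its travel over 10 hours.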